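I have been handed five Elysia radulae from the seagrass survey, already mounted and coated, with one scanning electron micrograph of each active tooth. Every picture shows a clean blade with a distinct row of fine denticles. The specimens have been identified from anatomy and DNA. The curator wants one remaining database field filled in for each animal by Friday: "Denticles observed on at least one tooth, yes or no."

Do I need more microscope time? One tooth per animal makes me pause, because an Elysia radula can carry smooth and denticulate teeth together. The active tooth can even be smooth while an older one in the descending limb has denticles. If these pictures showed smooth edges, or if I had to say whether each radula was uniform, I would image both limbs and score every accessible, fully formed tooth by position.

But all five pictures show denticles, and the field asks only whether any tooth has them. The danger of a small sample here would be missing denticles elsewhere, and I have already found them. No number of smooth neighbours could turn a yes into a no. The existing images will do.

My plan is the ordinary one.

1. I will match each image to its stub and specimen number, so that the observation goes into the right record.
2. I will open each original at full size and confirm that the projections are part of the cutting edge. The blades are clean and the rows distinct, so this should be a quick routine look.
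3. I will enter "yes" for each of the five animals.
4. In the remarks I will write "Fine denticles on active tooth by scanning electron microscopy; other teeth not examined." That says exactly what the entry rests on.
5. I will attach each micrograph with its scale bar and note where the stub is stored.

The identifications stand on other evidence, and I am making no claim about how many teeth bear denticles, so nothing else depends on the unexamined teeth. There is no reason to book another session. I can send the completed records to the curator this afternoon.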